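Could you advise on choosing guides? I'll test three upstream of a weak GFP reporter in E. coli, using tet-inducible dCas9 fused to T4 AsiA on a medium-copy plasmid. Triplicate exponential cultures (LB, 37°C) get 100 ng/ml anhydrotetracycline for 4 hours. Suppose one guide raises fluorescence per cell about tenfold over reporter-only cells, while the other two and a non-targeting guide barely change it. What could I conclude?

You could conclude that one guide directs dCas9-AsiA to activate your reporter about tenfold, and that is the guide to take forward. The other two are ineffective at this promoter under these conditions.

The non-targeting guide is what makes this convincing. AsiA binds σ70, so an overexpressed fusion might slow growth, and slowly dividing cells can accumulate more GFP because they dilute it less. However, that burden would come from the fusion protein wherever the guide sent it. All four guide strains carry the same fusion and receive the same induction, and three of them stay near the reporter-only level. Any general effect on growth or transcription is therefore barely moving your readout, and it cannot account for a tenfold rise with just one guide.

Finding one success among three is also unsurprising. Bacterial activators must contact the transcription machinery from a suitable distance and face of the DNA helix. A shift of about five base pairs moves the fusion to the opposite face, so even a guide that binds well can fail to activate.

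Report the activation relative to the non-targeting strain, with the spread across your triplicates, and show the reporter-only baseline alongside it. Record the successful guide's strand and distance from the transcription start site as well, since that geometry is your best starting point when choosing guides for another promoter.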